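This method sets the selection dose for adding a gentamicin marker to a kanamycin-resistant *Borrelia burgdorferi* strain. The standard 40 µg/mL gentamicin can be too low. In liquid culture, a noninfectious B31 strain carrying the PflgB-aphI kanamycin cassette on a shuttle vector grows at that dose. Its minimum inhibitory concentration (MIC) is about 80 µg/mL, roughly four times that of strains with unrelated markers. Growth at the standard dose therefore does not show that such cells have acquired the new marker.

The cassette is probably responsible, although a spontaneous change in the strain could also explain the tolerance. Testing your actual parent works in either case.

Before transforming, titrate gentamicin in twofold steps from 10 to 320 µg/mL against the parent, its unmarked ancestor and a strain carrying the gentamicin marker aacC1. Use the cell density, medium and duration of your planned selection, and look for a dose that stops the parent but spares the aacC1 strain.

One way to measure a liquid MIC is to mix 100 µL of double-strength drug with 100 µL of culture in duplicate wells. A culture at 20,000 cells/mL suits a basic assay, but adjust this to match your selection. Incubate at 34°C in 5% CO2 for at least four days, then scan at least five dark-field views per well, counting any motile spirochete as growth. Several days later, check for the change from red toward yellow that marks growth.

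If the parent grows at 40 µg/mL, the first thing to try is a higher dose, at least 80 µg/mL and no lower than its MIC. Twice the MIC, such as 160 µg/mL, may give a useful margin. There is room for this, since B31 carrying aacC1 grows in liquid even at 640 µg/mL. Keep kanamycin at its usual 200 µg/mL. If background growth persists, try a streptomycin marker instead, selecting at 100 µg/mL.

Run a no-DNA control throughout the selection, and confirm candidates by PCR. Confirm any clones already selected at 40 µg/mL in the same way.

The tolerance is known for sparse liquid cultures of noninfectious B31 with the cassette on a plasmid. With infectious backgrounds, integrated or different kanamycin cassettes, or semisolid medium, keep the cheap controls and titrate before changing the dose. In liquid, 40 µg/mL does stop B31 carrying streptomycin, blasticidin S or hygromycin B markers.

By default, titrate any kanamycin-resistant parent first. Keep 40 µg/mL if that stops it, and otherwise try a higher dose that does.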